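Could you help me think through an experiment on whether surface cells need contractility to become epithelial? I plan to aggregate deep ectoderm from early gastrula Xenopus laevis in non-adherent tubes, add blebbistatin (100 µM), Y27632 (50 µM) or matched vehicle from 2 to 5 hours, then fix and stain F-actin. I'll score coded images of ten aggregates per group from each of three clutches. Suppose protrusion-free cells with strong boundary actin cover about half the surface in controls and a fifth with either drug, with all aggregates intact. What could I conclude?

Blebbistatin inhibits the myosin II ATPase directly, whereas Y27632 inhibits ROCK and so reduces myosin activation. Either could have off-target effects at these doses, and Y27632 can affect other kinases, but the compounds are chemically unrelated and their clear common action is to lower contractility. Separate side effects producing the same drop are unlikely, and three hours of treatment leaving intact aggregates argues against gross toxicity.

If the fall from a half to a fifth holds across clutches, you can conclude that actomyosin contractility promotes the surface cells' adoption of epithelial morphology between 2 and 5 hours. The remaining fifth could reflect incomplete inhibition or cells that had already begun changing.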